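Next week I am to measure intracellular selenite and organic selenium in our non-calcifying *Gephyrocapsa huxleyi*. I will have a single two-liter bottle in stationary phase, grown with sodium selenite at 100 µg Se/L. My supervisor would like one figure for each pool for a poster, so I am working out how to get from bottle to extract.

A single selenite figure would hide its dependence on washing. These cells yield more selenite after plain saline than after saline with phosphate, whereas their organic selenium barely moves. The difference probably lies outside the cells, though I cannot be certain of that.

I will split the bottle and put both portions through three rounds of resuspension and centrifugation in cold isotonic saline, adding 25 mM phosphate to every round for one portion. That portion gives me organic selenium with less background. The poster will carry both selenite values, each labeled with its wash.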